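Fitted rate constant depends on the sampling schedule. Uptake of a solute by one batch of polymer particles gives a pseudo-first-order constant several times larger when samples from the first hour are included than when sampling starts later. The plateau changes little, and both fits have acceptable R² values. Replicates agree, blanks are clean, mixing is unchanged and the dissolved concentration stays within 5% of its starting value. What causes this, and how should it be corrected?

The likeliest cause is that uptake occurs on more than one timescale, so a single exponential is the wrong model. Uptake is unusually fast while diffusion layers develop inside the polymer, and a curve forced through zero inflates k to accommodate those early samples. R² stays high because almost any curve that rises and levels off explains most of the variance.

Three explanations are worth separating, in order of likelihood:

1. Diffusion within the particles controls uptake. Even uniform spheres give this fast start, and a broad size distribution exaggerates it. Uptake plotted against the square root of time will initially be nearly linear through the origin. Fit the spherical diffusion solution for constant external concentration, which the small depletion justifies, using measured sizes weighted by mass.

2. Rapid surface adsorption precedes slower absorption. The same plot will show a positive intercept or a distinct break. Add an instantaneous fraction to the diffusion model, or use two exponentials if the fast phase is resolved.

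3. Sampling adds an offset. Adhering solution or continued uptake during separation inflates the earliest values. Process a sample after a few seconds of contact, correct for carried-over liquid by weighing, and record actual separation times.

The quickest check needs no new experiment. Plot the residuals against time, then refit while dropping early points one by one. Systematic residuals and a steadily falling constant confirm model mismatch.

To correct k, keep the early data and fit q = qe − (qe − q0)exp(−kt) with q0 free. Omit (0,0), because q0 represents the fast uptake. If the early rise is resolved and the isotherm is linear, also fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrating from q(0) = 0, where r0 is the initial rate and τ the transient's relaxation time. Prefer this if it removes the misfit and is stable across starting values and sampling windows, though a better fit does not prove the mechanism.

For the next run, use 10 to 12 roughly logarithmically spaced times, from about one minute to well into the plateau, and extract the particles directly because depletion is so small. Compare two narrow sieve fractions, since diffusion times scale with radius squared. If no model holds up, report the interpolated times to 50% and 90% uptake, along with the sampling schedule.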